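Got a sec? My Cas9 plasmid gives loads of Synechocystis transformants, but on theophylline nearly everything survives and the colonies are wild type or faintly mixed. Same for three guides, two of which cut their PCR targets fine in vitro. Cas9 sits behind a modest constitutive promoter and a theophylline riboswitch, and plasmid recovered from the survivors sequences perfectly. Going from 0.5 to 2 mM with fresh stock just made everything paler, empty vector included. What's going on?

Most likely you aren't making enough Cas9. Theophylline riboswitches can give low output even when fully induced, and behind a modest promoter, cutting may be too slow to beat repair from Synechocystis's other chromosome copies. Plentiful transformants, intact plasmids and faint editing all fit. The paling is theophylline stress, so drop to 0.25 mM for the rebuild.

I'd pair a strong promoter with a tight switch: Ptrc, its 5′ UTR, the constant region, riboswitch B and untagged Cas9, keeping the start codon junction intact. Copy the leader as well as the promoter, since either may matter. Avoid riboswitch C, which is weak yet leaky. For weak guides, include the higher-output but leakier E*, with Ptrc weakened by the BBa_J23104 −10 box. Results can vary by target, so use one validated guide without donor, spot tenfold dilutions with and without inducer beside a nontargeting control, and look for good transformation with at least a hundredfold killing. Then add donor and pick the version giving the most edited survivors per cell plated.

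The next suspect is poor sgRNA expression, which in vitro cutting doesn't test. Check that its promoter starts transcription at the spacer and that the scaffold and terminator are complete. A Cas9 western after a day's induction helps separate the two: little protein points to Cas9 expression, while plenty points to the guide cassette.

Meanwhile, restreak the mixed colonies on inducer with antibiotic, since they may segregate. If Ptrc costs you the transformants, try another guide or an LVA degradation tag on Cas9. After that, try another system such as rhamnose induction, or move to Cas12a, which cyanobacteria often tolerate better.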